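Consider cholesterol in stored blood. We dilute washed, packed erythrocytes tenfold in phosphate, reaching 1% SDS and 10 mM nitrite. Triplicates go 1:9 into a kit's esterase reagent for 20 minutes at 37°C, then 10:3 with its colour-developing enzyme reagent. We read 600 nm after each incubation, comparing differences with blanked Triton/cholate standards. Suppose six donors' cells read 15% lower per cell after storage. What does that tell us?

It tells us that the cells have lost roughly 15% of their cholesterol, consistent with erythrocytes shedding membrane vesicles during storage.

We might wonder whether the SDS and nitrite used to denature and oxidise haemoglobin also impair the enzymes or dye formation. Dilution brings them to 0.1% and 1 mM in the esterase step, then to about 0.08% and 0.8 mM during colour development, and the surfactants usual in such kits further temper SDS by taking it into mixed micelles. More importantly, fresh and stored cells receive the same amounts. Any remaining proportional suppression could shift our absolute values against the Triton/cholate standards, but would cancel in the stored-to-fresh ratio. To create this fall, the additives would have to interfere more after storage, which we have no reason to expect.

Subtracting the first 600 nm reading, with allowance for the added volume, accounts for each sample's haemoglobin colour. We can therefore report that stored cells retain about 85% of their original cholesterol per cell.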